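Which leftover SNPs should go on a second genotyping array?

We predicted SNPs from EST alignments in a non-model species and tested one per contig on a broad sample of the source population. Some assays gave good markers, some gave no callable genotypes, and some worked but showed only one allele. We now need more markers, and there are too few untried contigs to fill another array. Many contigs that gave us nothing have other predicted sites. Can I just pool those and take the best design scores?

Best answer: Split that pool by what happened the first time. Give contigs whose assay failed the same priority as untried ones, and leave those that showed one allele until last.

A failure is probably local, such as an intron or variant beneath an oligo, so a site clear of those oligos gets a fresh chance. A clean monomorphic result suggests that the alignment misled you. The erroneous reads or rare haplotype behind that prediction may also underlie its neighbours, and a design score cannot detect this.

For planning, multiply your first array's assay success rate by the fraction of working assays that were polymorphic. Expect roughly that yield from untried and failed contigs, and about two-thirds of it from monomorphic ones. Within each group, it is sensible to prefer sites with more than two minor-allele reads, although this favours common alleles.

The evidence for that ratio is limited, and the explanation is inferred. Keep the group labels and compare both rates, with binomial confidence intervals, when your genotypes arrive.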